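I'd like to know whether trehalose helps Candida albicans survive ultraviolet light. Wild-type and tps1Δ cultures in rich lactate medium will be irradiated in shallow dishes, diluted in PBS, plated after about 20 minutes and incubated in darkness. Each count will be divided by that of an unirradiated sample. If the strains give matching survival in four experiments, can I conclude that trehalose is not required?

Your cells meet a second change of environment after the one you're studying. Preparation that robust material shrugs off can harm sensitive material, and the harm is then read as biology. In chick retina, merely cutting a piece with corners can suppress its light responses, probably through minor injury, although mouse retina usually copes.

Here the sensitive material is the mutant, and the injury comes in the dilution tube. Lactate-grown tps1Δ cells lose viability in PBS within 20 minutes, apparently from hypoosmotic shock. Both your mutant counts will be low. If irradiation preferentially killed the cells that PBS would have killed anyway, a real defect could shrink from view. That particular interaction is only a possibility, but four agreeing experiments wouldn't exclude it.

So no, you couldn't conclude that yet. Measured survival equals true survival multiplied by the ratio of dilution survival in irradiated and unirradiated cells, and that ratio needn't be one. Hold both strains, irradiated and not, in PBS, growth medium and 1 M sorbitol for your longest handling time. Divide each count by the count from medium. If sorbitol gives good recovery throughout, use it for every dilution, and base your conclusion on those plates.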